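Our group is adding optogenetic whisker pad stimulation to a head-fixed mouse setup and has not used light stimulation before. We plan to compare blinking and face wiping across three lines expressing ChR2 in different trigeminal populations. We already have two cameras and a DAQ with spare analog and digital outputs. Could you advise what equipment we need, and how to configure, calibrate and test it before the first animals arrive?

I'd use a fiber-coupled 470 nm LED with a triggerable, analog-modulated driver, focusing optics, a micromanipulator, a power meter and eye protection. Choose a laser if you need smaller, brighter spots.

1. Connect analog output to intensity control and digital output to gating, and trigger both cameras from the DAQ, ideally at 200 frames per second or more.
2. Use infrared illumination and blue-blocking camera filters.
3. Measure power and spot area at the pad position, aiming to cover roughly 0.5 to 20 mW/mm² across a 2 mm spot.
4. Verify pulse timing and ramp linearity with a photodiode, and check heating at maximum settings.
5. Start with 5 to 20 ms pulses, 30 seconds apart, adding trains for wiping.
6. Pilot a 15 second ramp too, comparing each mouse's median latency and variability. Pulses synchronize afferents and can hide differences between lines in paw withdrawal, though the face may differ.

Visible flashes can themselves cause blinking, so shield the eyes, add blue masking light and include ChR2-negative littermates.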